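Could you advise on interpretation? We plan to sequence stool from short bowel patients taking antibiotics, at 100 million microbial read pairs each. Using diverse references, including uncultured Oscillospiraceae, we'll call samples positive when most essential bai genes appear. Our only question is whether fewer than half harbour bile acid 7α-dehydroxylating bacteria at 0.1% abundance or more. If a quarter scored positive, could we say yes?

Most people would ask about missed genes, but with your references and depth, even a 500-base gene should yield about fourteen fragments at that abundance.

More interesting is your reliance on markers that other organisms may share, which lets impostors join the count. In short bowel stool, baiA, baiB, baiCD, baiF and baiH can coincide with hardly any secondary bile acids, probably because nonproducers carry homologs. Identifying individual carriers therefore depends on baiE.

Your question, though, needs only a ceiling. Some of your positives may well be false, but removing them could only move the fraction further below half. Keep the planned rule, and if a quarter score positive, answer yes: at most about a quarter of these patients harbour such bacteria at your stated abundance.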